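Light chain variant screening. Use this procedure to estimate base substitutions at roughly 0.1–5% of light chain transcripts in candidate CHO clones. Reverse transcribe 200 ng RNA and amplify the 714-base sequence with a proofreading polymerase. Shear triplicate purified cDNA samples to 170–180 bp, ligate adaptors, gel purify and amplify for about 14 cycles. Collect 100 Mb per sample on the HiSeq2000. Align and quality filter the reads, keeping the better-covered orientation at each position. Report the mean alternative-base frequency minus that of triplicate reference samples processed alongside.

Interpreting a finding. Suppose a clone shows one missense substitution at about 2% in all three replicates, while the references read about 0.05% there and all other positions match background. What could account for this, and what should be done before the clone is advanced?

We have a signal fortyfold above the reference at a single position, so let's ask whether the procedure could create it. A reverse transcription or early PCR error could appear in all three replicates if they share one amplification. But reaching 2% would require starting from only tens of templates, and 200 ng of producer-cell RNA should contain roughly millions of light chain transcripts or more.

Could it be a sequence-specific miscall? Our references have the same sequence context and processing, yet read 0.05%. Provided we compared the same orientation, that explains very little of the signal.

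We most likely have a real variant in about 2% of transcripts, arising from a mutated transgene copy among several or from a subpopulation of cells. RNA editing is a less likely source. Before advancing the clone, we should test genomic DNA and fresh cDNA by allele-specific digital PCR, and look for the predicted substitution in purified antibody by LC-MS/MS peptide mapping. Comparing early and late passages will show whether it is drifting. If the protein carries it, we should prefer a clean clone. Otherwise we need to assess its effect on the product or subclone, which helps only if some cells lack the variant.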